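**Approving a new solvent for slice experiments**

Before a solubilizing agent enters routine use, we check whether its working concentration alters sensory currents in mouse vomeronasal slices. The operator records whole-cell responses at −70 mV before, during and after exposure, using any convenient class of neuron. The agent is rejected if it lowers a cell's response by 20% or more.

1. Evoke the test current with 10 nM 17β-estradiol 3,17-disulfate (E1050). Responders can give around 500 pA, so the rejection threshold is about 100 pA. Diluted urine gives only a few picoamperes, letting noise conceal an unacceptable loss.
2. Allow time to screen the apical layer, because most neurons will not respond.
3. Verify large, repeatable peaks in our mice, because the expected size comes from limited data.
4. Compute 1 − I(agent)/I(control) for each neuron, because amplitudes vary widely, and wash out to distinguish inhibition from rundown.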